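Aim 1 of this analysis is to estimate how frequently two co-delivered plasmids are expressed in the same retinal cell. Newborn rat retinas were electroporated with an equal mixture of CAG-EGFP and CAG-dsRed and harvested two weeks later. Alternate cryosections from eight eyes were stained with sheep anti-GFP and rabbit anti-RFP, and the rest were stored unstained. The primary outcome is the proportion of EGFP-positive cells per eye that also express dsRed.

An immediate count could report near-total co-expression where little exists, because some rabbit anti-RFP antibodies label EGFP as well. Cells with dsRed alone would still look correct. We will therefore first process EGFP-only retinas with the full antibody mixture and identical imaging settings, measuring red signal at all EGFP intensities. Counting will begin only if those cells score red-negative while dsRed-only controls remain detectable. Failing that, we will use the stored sections, either with a validated replacement antibody or with native dsRed fluorescence, which may undercount weakly expressing cells.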